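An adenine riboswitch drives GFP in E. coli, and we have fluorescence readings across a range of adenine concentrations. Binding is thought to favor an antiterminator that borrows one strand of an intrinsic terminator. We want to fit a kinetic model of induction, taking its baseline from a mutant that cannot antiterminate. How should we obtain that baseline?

If a fraction a of transcripts antiterminate and the rest leak through with probability r, expression follows a + (1 − a)r. The baseline requires eliminating a without changing r.

Flipping terminator pairs can change both. Just four loop-end flips can raise r enough to turn the switch on, despite identical pairing, GC content, and U-tract. That threshold comes from one terminator, so find yours.

Add flips singly from each end of the shared segment. Measure r for wild type and every mutant by deleting the aptamer, including the antiterminator's upstream strand. Use the smallest locked-off mutant retaining wild-type r.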